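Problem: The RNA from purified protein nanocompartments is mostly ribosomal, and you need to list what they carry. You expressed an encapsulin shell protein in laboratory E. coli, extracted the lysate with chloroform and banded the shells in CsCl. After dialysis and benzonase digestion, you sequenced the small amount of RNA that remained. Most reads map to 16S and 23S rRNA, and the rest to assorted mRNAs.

Likely cause: Cellular RNA can survive extraction, banding and benzonase without any shell, plausibly shielded within cellular complexes.

Remedy: Process equal numbers of empty-vector and expressing cells identically, ideally three times. Align the tubes and collect the control at the shell band's position, even if it looks clear. Digest and sequence both. For each RNA, divide shell counts per million by control counts per million. Start by requiring eightfold enrichment and an adjusted p below 0.01 in edgeR. Report unenriched RNA, however abundant, as indistinguishable from background. Enriched RNAs are candidate cargo.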